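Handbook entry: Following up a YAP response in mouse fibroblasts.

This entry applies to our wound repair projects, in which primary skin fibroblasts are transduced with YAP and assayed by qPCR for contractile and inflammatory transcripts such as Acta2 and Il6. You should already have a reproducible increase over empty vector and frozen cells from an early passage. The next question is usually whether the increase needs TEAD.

Most people reach for the YAP S94A plasmid and take a lost response as a yes. However, this mutation also impairs association with serum response factor (SRF). In mammary cells, it can remove IL6 induction and sphere formation, although depleting TEAD raises both. The evidence is slim and may not extend to fibroblasts, so test each transcript as follows.

1. Profile the Tead paralogs and silence all expressed ones together, because they can substitute for each other.
2. Cross vector and wild-type YAP with control and Tead shRNA. This is the decisive experiment, because YAP's binding surface stays intact. Include Srf shRNA where possible.
3. Require a fall in Cyr61 and Ankrd1, because failed knockdown mimics independence. Ctgf answers to both factors and cannot separate them.
4. Divide YAP's increment over vector under knockdown by its increment under control shRNA, using linear expression values. Inspect baselines, which can move.
5. Read roughly zero in healthy cells as support for dependence, and roughly one or more as evidence against. Intermediate values may reflect partial dependence or incomplete silencing.
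6. Add back shRNA-resistant TEAD to check for off-target effects.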